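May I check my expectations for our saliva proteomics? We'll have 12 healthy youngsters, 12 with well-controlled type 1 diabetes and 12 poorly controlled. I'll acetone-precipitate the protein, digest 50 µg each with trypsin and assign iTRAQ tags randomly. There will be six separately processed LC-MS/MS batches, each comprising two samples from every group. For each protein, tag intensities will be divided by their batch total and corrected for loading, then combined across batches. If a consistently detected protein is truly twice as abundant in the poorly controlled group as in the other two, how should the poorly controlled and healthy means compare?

If your final ratio came out wrong despite clean quality checks, the missing common reference would be an obvious suspect. However, every batch has the same group composition, so its total serves as a reference. A protein's batch-specific recovery or ionisation factor multiplies all six channels and cancels on division. True abundances of 1, 1, 1, 1, 2 and 2 become 0.125 for each healthy sample and 0.25 for each poorly controlled sample. Differences between the individuals in each batch add noise but little bias.

A step that balancing cannot check is precursor isolation. Co-isolated peptides from unchanged proteins contribute reporter ions and pull ratios towards one. As a rough illustration, background amounting to 20–30% of the healthy signal would turn 2 into about 1.7–1.8. Some compression is likely, but erasing the difference would require interference to dominate, which is unlikely for a well-detected protein.

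You should therefore see the poorly controlled mean approach twice the healthy mean, probably falling somewhat short, with the well-controlled mean close to the healthy one. That ratio refers to abundance per unit of salivary protein, and processing in six batches should not materially distort it.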